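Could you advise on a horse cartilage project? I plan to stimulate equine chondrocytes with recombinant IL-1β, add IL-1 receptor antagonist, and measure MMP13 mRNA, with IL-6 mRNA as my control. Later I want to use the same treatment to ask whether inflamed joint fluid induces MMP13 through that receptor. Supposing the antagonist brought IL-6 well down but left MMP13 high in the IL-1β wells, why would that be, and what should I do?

That pattern is established for another pair of transcripts, in cultured human proximal tubular cells. There, anakinra can lower IL-1β mRNA by roughly an order of magnitude while Fas remains induced. Fas needs far less IL-1β for a full response, so the favored explanation is that the signal escaping blockade still saturates it. A route the drug cannot block is also possible. Whether either applies to horse MMP13 is open, but a fall in IL-6 would not settle your dose.

Here is what I would do.

1. Dilute IL-1β serially and find where MMP13 rises and levels off.
2. Pick a concentration on that plateau which also comfortably covers the joint fluid exposure.
3. Test it alone and with increasing antagonist, including vehicle and antagonist-only wells, and monitor viability. Extra antagonist is worth trying, though it is no demonstrated cure.
4. Judge each dose by MMP13. Persistent induction reveals the problem without telling you its source.

Take a nontoxic dose that returns MMP13 to near baseline into the joint fluid work. If you find none, report unchanged MMP13 as undecided.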